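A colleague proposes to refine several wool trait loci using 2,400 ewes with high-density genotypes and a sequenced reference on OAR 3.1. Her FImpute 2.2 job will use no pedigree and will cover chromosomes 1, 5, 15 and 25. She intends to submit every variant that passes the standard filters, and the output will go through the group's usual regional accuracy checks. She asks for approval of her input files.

The inputs are appropriate. With this software and assembly, advance trimming is needed for chromosome 10, where the 70–74 Mb segment can terminate the entire run. Her job is confined to chromosomes 1, 5, 15 and 25, all of which run intact. Cutting anything from them, even a region of unusual variant density, would only discard potential wool trait candidates. The regional checks already planned will show where associations deserve caution. She should go ahead and submit all the filtered variants on all four chromosomes.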